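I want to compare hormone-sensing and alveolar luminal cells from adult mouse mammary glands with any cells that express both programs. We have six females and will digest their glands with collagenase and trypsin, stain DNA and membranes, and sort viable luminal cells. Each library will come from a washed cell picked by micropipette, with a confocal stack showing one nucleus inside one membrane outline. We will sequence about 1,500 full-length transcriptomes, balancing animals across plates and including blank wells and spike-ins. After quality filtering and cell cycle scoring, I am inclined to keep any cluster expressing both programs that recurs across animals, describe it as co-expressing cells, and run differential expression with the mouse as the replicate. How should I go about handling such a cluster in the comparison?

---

A hormone-sensing cell stuck to an alveolar cell would produce a mixed transcriptome, and such pairs could recur in every mouse because the two types are neighbours. Recurrence alone would therefore not establish co-expression. Here, though, each library comes from an individually picked cell with a stack showing one nucleus inside one membrane outline. That directly excludes ordinary doublets. A computational doublet filter would add little and could discard real co-expressing cells, since it flags exactly that mixture of markers.

Free RNA or carryover between wells could also add a second program, particularly abundant milk protein transcripts. Washing dilutes free material, the blanks measure what remains, and the spike-ins expose poorly performing wells. Trace contamination would mostly contribute a few abundant transcripts at low levels across many cells, so it is unlikely to create a distinct cluster carrying both programs across balanced plates.

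Warm collagenase and trypsin digestion induces immediate early and heat shock genes, and proliferation can likewise draw different cell types into one cluster. Neither would readily place Esr1, Pgr and Foxa1 alongside Elf5 and its targets within individual cells. Full-length libraries are generally sensitive enough to show those combinations cell by cell, and cell cycle scoring is already included.

Rarity could obscure a real population. With about 250 cells per mouse before filtering, a state making up 5 percent would supply around twelve cells per animal, whereas one at 1 percent would supply two or three. This limits precision for a very rare state but does not undermine a cluster that clearly recurs.

Keeping the cluster as a third group and describing it as co-expressing cells is justified with good confidence. Proceed as intended, summing counts by mouse and group and comparing it with each of the other two populations, with mouse as a blocking factor. The markers used to define the groups will differ by construction, so the informative results will lie among the remaining genes.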